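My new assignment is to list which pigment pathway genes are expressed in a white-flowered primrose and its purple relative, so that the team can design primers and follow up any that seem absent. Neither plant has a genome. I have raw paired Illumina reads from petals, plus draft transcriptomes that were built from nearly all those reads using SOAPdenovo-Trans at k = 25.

I cannot trust an absence in these drafts. Minimal trimming, though mildly helpful for Trinity or Trans-ABySS, can halve this assembler's recovery of conserved BUSCO genes, and pigment genes could vanish too. I will rebuild after Rcorrector and Trimmomatic (adapter clipping, SLIDINGWINDOW:4:15, MINLEN:30), accepting roughly a quarter fewer reads. The gain may vary by species, so I will check BUSCO against the drafts. I will also compare k = 21 and multiple k-mers with Trinity, since either may do as well or better, and search the most complete assemblies.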